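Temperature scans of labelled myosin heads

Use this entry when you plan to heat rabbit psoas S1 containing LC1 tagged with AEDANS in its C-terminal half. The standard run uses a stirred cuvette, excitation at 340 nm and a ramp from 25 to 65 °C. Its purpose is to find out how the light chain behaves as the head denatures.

1. Dialyse away unreacted dye, because it can redden spectra.
2. Scan free labelled LC1 and unheated S1 repeatedly under identical conditions. Free LC1 runs about 5 nm bluer, so a blue step need not mean burial.
3. Ramp LC1 alone, because heat may alter its emission. If it is never bluer than unheated S1, exclude release as the only cause.
4. Otherwise, release and burial both remain candidates. Write "release" only when independent data match its timing and extent to the step. Without those data, write "thermal change around the label".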